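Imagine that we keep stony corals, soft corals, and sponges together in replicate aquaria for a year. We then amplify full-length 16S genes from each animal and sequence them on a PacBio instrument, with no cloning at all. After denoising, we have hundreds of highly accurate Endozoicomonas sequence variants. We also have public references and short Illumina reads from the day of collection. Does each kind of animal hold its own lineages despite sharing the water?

Think about where a read comes from. It records one copy of a gene, and an Endozoicomonas genome can hold several divergent copies. Pool the variants, and one bacterium may turn up on several branches. Recover those copies unevenly, and you can manufacture or erase a host pattern. Better accuracy won't help, because the differences are real.

So your most important job comes before tree building. Take variants and references of 1,400 bases or more and line them up against individual copies from complete genomes. Look for blocks that tell copies apart within a strain and recur in other strains. Give every sequence a type from those positions, and yes, that includes the references. Leave out any you can't call.

Now keep the type that dominates the references. Be prepared to part with about a third of your sequences, though that is only a rough guide, so count the losses for each host. If another type is common, run it separately.

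Realign with Hahella and Zooshikella, using something like MAFFT Q-INS-i. Build likelihood and Bayesian trees under GTR plus gamma, and a parsimony tree too. Bootstrap likelihood and parsimony 1,000 times, and make sure the Bayesian chains converge.

Why three trees? Take any fully resolved pair, count the splits they don't share, and divide by 2(n − 3), where n is the number of tips. That's the relative Robinson–Foulds distance, and it can still be about two-thirds. So make a strict consensus and discuss only what remains, especially clades found across animals, tanks, and outside collections. Stick to broad host groups, and remember that all three methods could share a bias.

The Illumina reads come afterward. Drop other copy types, flag reads that miss the diagnostic sites, and use a naive Bayesian classifier trained on your clades, requiring 80% confidence. Unassigned reads may simply be uninformative.

Last, color an unfiltered tree by host and type. Wherever one strain's copies land in different clades, that separation cannot mean different symbionts.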